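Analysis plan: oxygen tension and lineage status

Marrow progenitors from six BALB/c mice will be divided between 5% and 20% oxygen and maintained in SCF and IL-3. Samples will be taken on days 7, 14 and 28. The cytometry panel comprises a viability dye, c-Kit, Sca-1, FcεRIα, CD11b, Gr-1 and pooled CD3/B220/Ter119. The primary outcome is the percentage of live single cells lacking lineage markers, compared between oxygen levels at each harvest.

Lineage boundaries will be set for each condition and day at the 99.5th percentile of a fully stained control in which isotypes, matched for fluorochrome and concentration, replace the lineage antibodies. All tubes will first receive Fc block and heparin to limit nonspecific binding by mast cells, which accumulate from about the second week. Fluorescence-minus-one gates would miss this binding and score dim mast cells as lineage-positive. Because these settings are unvalidated, we will titrate heparin to the lowest dose bringing isotype staining near the minus-one background, and confirm that fresh marrow positives remain above the boundary.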